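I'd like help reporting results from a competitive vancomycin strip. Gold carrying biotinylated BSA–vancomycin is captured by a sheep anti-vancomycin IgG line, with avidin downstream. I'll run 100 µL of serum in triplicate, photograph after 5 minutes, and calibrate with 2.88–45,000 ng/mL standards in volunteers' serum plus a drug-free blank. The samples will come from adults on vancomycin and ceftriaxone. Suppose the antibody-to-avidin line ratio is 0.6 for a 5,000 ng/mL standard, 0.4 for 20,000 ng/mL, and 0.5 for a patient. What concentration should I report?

Let's check the direction first. Free vancomycin occupies the antibody, so less gold stops there and more reaches avidin. The ratio should fall as concentration rises, which it does, and our patient lies between two standards.

Could ceftriaxone distort that? It is structurally unrelated to vancomycin, so meaningful antibody competition is unlikely. The two drugs can precipitate together at infusion strengths, but serum concentrations are far lower. Our serum standards also account reasonably well for protein binding and flow.

What about biotin weakening the avidin line? Ordinary serum levels are tiny and are represented in the volunteers' serum. We would need something like high-dose supplementation, and nothing here suggests it.

That leaves interpolation. Competitive curves are approximately linear against log concentration over their working range. A ratio of 0.5 is halfway between 0.6 and 0.4, so we take the geometric mean of 5,000 and 20,000, which is 10,000. The slope is shallow, with a ratio shift of 0.02 moving the result by roughly 15%, so we should round accordingly.

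We should report about 10,000 ng/mL, or 10 mg/L, using the full fitted calibration curve to refine the value.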